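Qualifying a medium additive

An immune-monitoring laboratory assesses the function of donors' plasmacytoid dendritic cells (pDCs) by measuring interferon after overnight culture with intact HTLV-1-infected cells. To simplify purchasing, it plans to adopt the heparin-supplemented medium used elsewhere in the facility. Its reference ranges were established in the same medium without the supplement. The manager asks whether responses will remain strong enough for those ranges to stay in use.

Interferon in this assay depends on how well pDCs adhere to the stimulating cells, as well as on their own competence. HTLV-1 is presented within a surface matrix that appears to protect it from soluble competitors. Heparin, although an expected attachment blocker, may fasten this matrix to pDCs through its long, charged chains. The likely error is therefore an inflated reading. A check that only looks for lost signal would approve the medium, and weak responders could then appear normal.

Qualify the additive as follows.

1. Split each donor's pDCs between the media, keeping one infected line throughout.
2. Confirm that stimulation needs contact, using infected-cell supernatant and a 0.4 µm transwell. Test a soluble TLR7 agonist in both media.
3. Culture about 20,000 pDCs with as many infected cells, and assay interferon after 20–24 hours. Include heparin concentrations around the intended one.
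4. Prepare matching low-adherence wells with fluorescent infected cells. Collect gently after 4–5 hours, fix, label CD123, and inspect about 8,000 imaging cytometry events. Divide true conjugates by the total of conjugates and unpaired cells of both types.
5. Test both media with viral matrix isolated without heparin. A higher response shows an effect beyond cell pairing.
6. Run the envelope's receptor-binding domain as a control that should lower the signal.
7. Assess transmission with reporter T cells independently. An unchanged result does not show that the media are equivalent for sensing.

Higher pairing and interferon with a steady agonist response indicate that the additive promotes adhesion. In that event, retain the old medium or establish new ranges. Support for this effect is narrow and concerns 50 U/mL, so only the local titration can show whether a lower concentration matters.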